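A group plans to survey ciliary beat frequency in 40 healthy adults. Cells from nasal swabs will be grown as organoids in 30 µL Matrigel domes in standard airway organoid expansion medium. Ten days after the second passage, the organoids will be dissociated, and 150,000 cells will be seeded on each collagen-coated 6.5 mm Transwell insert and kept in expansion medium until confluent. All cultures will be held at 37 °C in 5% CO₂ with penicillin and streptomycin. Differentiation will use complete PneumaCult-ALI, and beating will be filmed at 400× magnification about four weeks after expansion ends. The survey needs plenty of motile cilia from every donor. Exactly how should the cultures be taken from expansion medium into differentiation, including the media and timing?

The main choice is whether to switch medium and expose the cells to air together, or to ease them through a submerged transition.

A gradual change might seem gentler, but organoid expansion medium contains growth factors and pathway inhibitors that sustain proliferation, so blending it in could delay maturation. Several submerged days in differentiation medium might tighten the barrier, but submersion limits oxygen and tends to suppress ciliated cell formation. Your cells will already be confluent, so there is little evident need for either step.

Could some donors produce mostly secretory cells? Notch inhibition would favour ciliated cells, but healthy, early-passage nasal cells usually ciliate well in complete PneumaCult-ALI, and forcing their fate would alter the epithelium you are surveying. The more plausible failure is lifting a slow donor before its monolayer has closed, which you can avoid by timing each culture individually.

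I would therefore use the usual direct switch. Keep expansion medium on both sides, about 200 µL above and 500 µL below, changing it every two days until the layer is completely confluent, typically three to seven days after seeding. That day, remove the medium from both chambers, rinse once with warm PBS, and add 500 µL of complete PneumaCult-ALI, including heparin, hydrocortisone and your antibiotics, to the basal chamber only. Leave the apical surface exposed to air and count this as day zero. Replace the basal medium every two days and film on day 28.

From about day 14, wash off mucus weekly with warm PBS, making the last wash a day before filming for every donor. I expect beating to appear in the second or third week and to be widespread by the fourth. I am confident of that for most donors, though less sure that all 40 will succeed first time, so freeze spare organoids from each.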